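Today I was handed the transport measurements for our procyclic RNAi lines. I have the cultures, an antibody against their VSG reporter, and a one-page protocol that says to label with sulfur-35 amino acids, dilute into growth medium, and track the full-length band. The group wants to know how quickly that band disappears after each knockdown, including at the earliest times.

Everything gets divided by time zero, so I need labeling to end there. Dilution might leave it running for another half hour, making transport seem sluggish. That is only thinly documented, so I'll check our lines, induced and uninduced, at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide. If cellular plus shed VSG stays level without drug, I'll skip it. Otherwise, it goes into every culture's warm chase medium before the cells do. I'll try 10–100 µg/mL and keep the lowest dose that halts incorporation.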